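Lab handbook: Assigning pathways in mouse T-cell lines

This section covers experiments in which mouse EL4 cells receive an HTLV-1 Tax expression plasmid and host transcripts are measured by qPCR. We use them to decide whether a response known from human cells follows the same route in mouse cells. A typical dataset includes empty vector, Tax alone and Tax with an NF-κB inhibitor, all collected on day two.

Most people call a response NF-κB-dependent once the inhibitor abolishes it. That overlooks the pathway's role in stabilizing Tax in T cells, where inhibition can take away the stimulus too. Evidence differs among labs and may not transfer to EL4, so test it here.

1. Blot every harvest for Tax within the linear range, and assay its transcript too. Protein can disappear despite steady mRNA from an NF-κB-independent promoter. If protein holds steady, skip the remaining steps.
2. Include any dominant-negative IκBα or NF-κB-defective Tax samples. They share the drug's weakness and cannot independently confirm it.
3. Prepare an untreated wild-type plasmid dilution series with equal total DNA, and chart induction against Tax protein. This essential control shows what losing Tax does by itself, including any threshold.
4. Divide each blocked sample's fold change minus one by the curve's fold change minus one at matching Tax. Subtracting one removes baseline expression.
5. Infer an additional NF-κB contribution only from ratios well under one. Depletion could account for ratios near one, and a denominator near zero makes the ratio uninformative.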